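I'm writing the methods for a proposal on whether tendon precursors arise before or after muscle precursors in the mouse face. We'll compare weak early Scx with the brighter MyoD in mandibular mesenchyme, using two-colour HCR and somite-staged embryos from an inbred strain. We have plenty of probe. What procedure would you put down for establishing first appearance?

You are comparing unequal signals deep in a compact structure. If a reagent enters poorly, the weaker one drops below detection first, however much you supply. People who modify the inner face of membrane transporters know this: even abundant reagent can seem only partly effective until detergent lets it into the cell.

In your case, fixed mandibular tissue probably restricts the probes. That explanation isn't proven, but whole mounts do miss early Scx there, and would make tendon seem to follow muscle. Your spare probe may light up ribs and limbs without revealing it in the jaw, so don't offer those as validation.

Write that both onsets will be determined on fresh-frozen sections. Specify unfixed heads, serial 12–20 µm sections, and about 15 minutes of fixation on the slide. Give Scx the channel with least autofluorescence, and include no-probe controls. Start at E11.5 with several embryos and move earlier until each gene is undetectable. Claim an order only if their first detections on sections fall at different stages.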